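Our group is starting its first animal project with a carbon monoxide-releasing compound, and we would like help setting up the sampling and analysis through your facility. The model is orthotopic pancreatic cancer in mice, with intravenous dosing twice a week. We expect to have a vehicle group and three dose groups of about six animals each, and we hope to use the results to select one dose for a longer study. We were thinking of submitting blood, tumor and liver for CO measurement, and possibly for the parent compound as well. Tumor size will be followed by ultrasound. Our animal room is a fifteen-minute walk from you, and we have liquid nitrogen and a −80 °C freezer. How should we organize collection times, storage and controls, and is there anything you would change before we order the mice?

The main change I'd make is to choose your dose on tumor response and tolerability. Tissues contain plenty of their own CO, so an effective dose, particularly of a slow-release compound, may not measurably raise it. Treat tissue CO as descriptive unless it proves to track response in your model.

Six per group is reasonable for tolerability, but will detect only large growth differences, so two doses with 10 to 12 mice each would serve better. Add CO-depleted compound, ideally matched to each dose, to separate CO effects from those of the carrier. Randomize by ultrasound volume once tumors are established, scan blinded at least weekly, and order about 20% extra mice for failed implants.

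Fix the rule beforehand, such as advancing the lowest tolerated dose that clearly and usefully slows growth against its depleted control. Compare slopes of log volume, allowing for repeated measurements, and confirm with histology. Use body weight and peak carboxyhemoglobin to judge safety.

Run a small timing pilot before ordering the full cohort, since CO can peak and clear within minutes to hours. Give the top dose and collect from three mice each at about 10 minutes, 1 hour and 4 hours, plus three vehicle controls. Use tumor-bearing mice if possible, and extend the times for a slow-release compound. In the main study, collect at the tumor peak after the final dose, or the carboxyhemoglobin peak if tumor CO stays flat, staggering injections and alternating groups.

- Collect blood into heparin in small, full, tightly capped tubes. Keep it on ice for same-day carboxyhemoglobin measurement.
- Perfuse with cold saline consistently, since trapped blood contributes CO. Tumors perfuse poorly, so measure residual hemoglobin too.
- Snap-freeze tumor and liver in the animal room, in separate 50 to 100 mg pieces for CO, parent compound and backup. Avoid necrotic tissue, store sealed at −80 °C, and bring them on dry ice. The walk is no problem.
- For parent compound, separate and freeze plasma promptly, and protect samples from light if it is photosensitive.
- Save untreated tissue for blanks and spiked stability tests. Leftover compound can release CO during processing and inflate the result, so we should check this and storage losses in the pilot.

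Before booking, send us the compound's release half-life, trigger and vehicle so we can settle the pilot times.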